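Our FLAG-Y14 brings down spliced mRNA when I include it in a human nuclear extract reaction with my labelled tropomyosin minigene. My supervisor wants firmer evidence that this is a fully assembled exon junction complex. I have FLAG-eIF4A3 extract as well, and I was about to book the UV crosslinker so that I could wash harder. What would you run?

You can skip the UV. Splice with each bait separately, then immunoprecipitate with and without 1% Empigen BB, keeping it in the binding step and every wash. You might expect Y14 to fall off because its link to RNA is indirect. However, MAGOH–Y14 locks eIF4A3 around the transcript, and that whole assembly withstands Empigen. Both baits should still recover your mRNA. Mild washes alone also allow eIF4A3 to retain splicing complexes without deposition, a signal Empigen eliminates. Subtract tag-only background and compare buffers, as the evidence covers just one substrate family.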